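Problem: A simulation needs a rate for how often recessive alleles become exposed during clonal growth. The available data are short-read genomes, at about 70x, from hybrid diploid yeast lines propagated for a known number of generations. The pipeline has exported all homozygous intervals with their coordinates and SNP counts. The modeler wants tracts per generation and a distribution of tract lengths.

Solution: Establish which intervals are real before fitting either input. Those with under ten SNPs, especially two or three, can arise from correlated diploid miscalls even after careful alignment. Using the raw export can raise the rate and pull the length distribution downward.

Return to unmerged runs at ancestrally heterozygous markers callable in every line. Set aside deletions and chromosome losses, and provisionally retain runs of ten or more SNPs.

Because that number is not established for every dataset, sequence four sister spores from each of several lines. Score 4:0 intervals as upheld and 2:2 or 3:1 intervals as disproved. Find the disproved proportion at each SNP count, and select the least stringent cutoff that excludes every disproved interval.

Then calculate rate = accepted tracts / generations summed over lines, and take lengths from the same tracts. Rerun the simulation at neighboring cutoffs. Tell the modeler that one tract may represent several repair events and that short conversions are undersampled: ten markers spaced 300 bp apart span about 2.7 kb.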